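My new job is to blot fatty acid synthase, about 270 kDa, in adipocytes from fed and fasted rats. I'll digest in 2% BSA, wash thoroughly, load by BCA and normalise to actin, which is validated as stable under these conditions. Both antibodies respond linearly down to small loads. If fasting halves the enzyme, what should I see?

Loading by a catch-all assay gives me pause, because anything carried through the preparation inflates it. Iron readings on magnetic particles extracted from bacteria can run high this way, probably owing to leftover whole cells. In adipocytes, BSA lingers after washing and makes targets look scarce against total protein.

To bias my result, though, albumin must enter the reference or overlap the target. My reference is actin, which comes from the cells and falls in step with the enzyme if a lane is underloaded. Albumin's false band, at 60–65 kDa, is far from both.

Thorough washing with a validated cellular reference is an accepted way to handle BSA-isolated cells. I'll proceed, expecting the enzyme-to-actin ratio to fall by about half.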